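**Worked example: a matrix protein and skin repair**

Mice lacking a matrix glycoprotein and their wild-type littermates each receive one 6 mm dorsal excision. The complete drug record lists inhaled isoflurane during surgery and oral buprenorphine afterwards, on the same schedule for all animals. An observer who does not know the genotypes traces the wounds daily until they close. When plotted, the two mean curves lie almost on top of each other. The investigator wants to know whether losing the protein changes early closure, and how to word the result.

Before interpreting overlapping curves, read the drug record. Bupivacaine injected at a wound site can slow closure for days after the numbness ends and take away the wild type's lead. A real genotype difference can then disappear, even though all animals were dosed alike and closed on the usual day. Findings on this vary between laboratories, so anyone using the drug should check by comparing both genotypes with and without it.

These mice received only an inhaled anaesthetic and an oral analgesic. With no local anaesthetic at the wound, that concern does not apply, and the ordinary analysis can proceed.

1. Divide each day's wound area by the same wound's day 0 area, giving the open fraction f(t).
2. For each mouse, sum [f(t) + f(t+1)]/2 over the five daily intervals from day 0 to day 5. This is the early area under the curve, and a larger value means slower closure.
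3. Calculate the same sum over the whole course, and record closure day. Keep these separate from the early measure, because a wound that starts slowly can catch up.
4. Subtract the wild-type mean early value from the mutant mean. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n its number of mice. Multiply this by the appropriate Welch t value to obtain the half-width of the 95% confidence interval.
5. Compare the interval with the smallest difference that would matter biologically.

If the interval includes zero and excludes differences of that size, report that losing the protein had no appreciable effect on early closure under these conditions. If it is wider, report the estimate as imprecise. State the strain, sex and analgesic, as usual, since background and systemic drugs can influence healing. No additional anaesthetic comparison is needed.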